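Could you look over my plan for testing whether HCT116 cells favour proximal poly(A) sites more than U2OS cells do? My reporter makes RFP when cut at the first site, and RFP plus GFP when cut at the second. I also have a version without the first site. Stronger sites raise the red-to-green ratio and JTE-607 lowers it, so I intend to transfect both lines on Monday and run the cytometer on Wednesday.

Wednesday's signal would come from free plasmid, which can make different lines look alike even while responding properly to site strength and inhibitor. Integrate both constructs with piggyBac instead, under doxycycline control. Make three independent pools per construct per line, select for about two weeks until free plasmid clears, and induce for 48 hours. In RFP-positive cells, calculate median log2(RFP/GFP) and subtract each line's control value. Higher values mean more proximal usage. Integration can recover a hidden difference, but the evidence is limited, so check the direction against endogenous isoform ratios.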